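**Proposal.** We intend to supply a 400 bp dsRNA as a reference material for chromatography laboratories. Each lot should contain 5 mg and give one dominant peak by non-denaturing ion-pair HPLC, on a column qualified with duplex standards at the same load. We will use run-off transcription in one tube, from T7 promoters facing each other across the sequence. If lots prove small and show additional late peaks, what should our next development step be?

**Review.** Column overloading is the obvious worry with extra peaks, but qualification at the same load makes it unlikely.

The weakness lies upstream, where two synthetic processes run against each other on one template. Opposed enzymes tend to hamper each other, and no downstream separation can recover material that was never made.

For this product, encounters between T7 polymerases probably account for a modest yield, around 0.7 mg per mL. The late peaks would be a separate matter: run-off dsRNA contains larger species that appear to be multimers, though their identity is inferred. Collecting a narrower fraction would shrink an already small lot, and the authors might abandon an achievable product.

I recommend redesigning for both quantity and purity. Two outward-facing promoters, each serving its own target copy, yield three- to sevenfold more. Place them about 225 bp apart, between direct repeats of the sequence. Simply cutting at the outer ends would keep that gain, but would leave more apparent multimers, so finish each side with three tandem terminators, such as T7, rrnB T1 and T7, and linearize in the backbone.

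Termination leaves single-stranded tails of varying length, so treatment with DNase and RNase T1 must precede purification. Expect roughly 4 mg per mL and smaller late peaks, and set the lot volume from a trimmed pilot's main peak.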